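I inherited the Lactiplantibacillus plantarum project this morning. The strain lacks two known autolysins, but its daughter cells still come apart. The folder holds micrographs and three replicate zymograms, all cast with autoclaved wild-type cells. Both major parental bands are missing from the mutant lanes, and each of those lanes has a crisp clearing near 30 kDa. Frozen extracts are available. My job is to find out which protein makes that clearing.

Do I need a different substrate? I would if the lanes were blank, since normal walls can probably stay intact despite a weak enzyme's cuts. Then I would cast gels with a less cross-linked derivative of this strain. But my target clears wild-type cells in every replicate, so I will keep the recipe. I will cut the 30 kDa region from an ordinary gel for mass spectrometry, delete each hydrolase candidate, and check that the band disappears and returns on complementation. Finally, I will test the purified protein on this strain's walls.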